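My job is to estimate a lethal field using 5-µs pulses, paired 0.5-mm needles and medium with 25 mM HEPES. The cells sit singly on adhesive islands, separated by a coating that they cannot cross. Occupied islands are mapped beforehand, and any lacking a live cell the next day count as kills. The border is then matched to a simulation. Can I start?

Electrode pH shifts come to mind first, but the medium is well buffered.

Waiting a day could let damage disappear. In continuous monolayers, lesions can shrink and thresholds read high, probably because corpses detach and survivors take their place. Results vary among labs, so there I would stain at 2–4 hours and check later wells.

But that error needs a way for a killed position to pass as a surviving one. Here no neighbour can reach it, and a detached cell still counts as dead. The border cannot creep inward.

Cathode bubbles, which call for a broader cathode and reading at the anode, are a concern from about 100 µs, far above my pulses. I can start, with next-day scoring.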